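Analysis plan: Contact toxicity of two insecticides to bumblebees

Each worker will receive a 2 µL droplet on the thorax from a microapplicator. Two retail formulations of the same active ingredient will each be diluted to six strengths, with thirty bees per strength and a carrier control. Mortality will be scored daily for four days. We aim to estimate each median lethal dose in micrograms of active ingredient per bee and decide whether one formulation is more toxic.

A potency ratio calculated from the labels could mistake a difference in bottle strength for a difference in toxicity. If one bottle were 20% weak and the other 20% strong, equally toxic formulations would appear to differ 1.5-fold. Errors of that size are possible, although their frequency is poorly known. They shift a whole dilution series together, so neither a good curve fit nor applicator calibration exposes them.

We will therefore assay three well-mixed portions of each bottle by validated chromatography against a certified standard, checking recovery and agreement and repeating surprises. Dilutions will be prepared from measured content. Each dosing solution will be sampled at loading and analysed. Droplet volume will be checked by weighing before, during and after each series.

Dose (µg/bee) will equal measured concentration (µg/µL) × measured volume (µL). Both mortality curves and their potency ratio will use these doses, with assay uncertainty carried into the comparison. If analysis proves impossible, we will request lot certificates, call the doses nominal and treat a modest difference as unresolved.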